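A fly geneticist would naturally assume that neurons making the repressor Gal80 are protected from the gene activator Gal4. Yet one Gal80 line leaves Gal4 partly active in neurons that control moulting, probably because it supplies too little repressor. Other lines suppress the activity that it misses.

An enzymologist may likewise expect that replacing one of three cysteines holding an iron-sulfur cluster will kill an enzyme. After the cluster is chemically rebuilt, however, over half the activity can remain, probably because excess iron and sulfur fill the weakened site. Both researchers have mistaken a reduction for a removal.

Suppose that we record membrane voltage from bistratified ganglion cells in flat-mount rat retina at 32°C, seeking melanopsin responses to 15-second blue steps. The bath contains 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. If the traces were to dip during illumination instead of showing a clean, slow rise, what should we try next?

Here too, an inhibited process is being counted as absent, so anything it still does will be credited to something else. DNQX corresponds to the repressor or the mutation, and transmission from cones to OFF bipolar cells to the surviving activity. We might wrongly decide that the dip needs no glutamate, and start investigating gap junctions.

In mouse flat mounts, this mixture can leave a sustained hyperpolarization and an offset burst, probably because GluK1 kainate receptors are incompletely blocked. Laboratories differ, and population spike recordings may miss it, so in rat it is a suspicion to test. Add the GluK1 antagonist ACET at 1 μM and repeat the steps, comparing the last five seconds with baseline and inspecting offset separately. Hold other cells in the original mixture equally long to exclude slow wash-in. A dip caused by OFF input should largely disappear in ACET, while a melanopsin depolarization should survive.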